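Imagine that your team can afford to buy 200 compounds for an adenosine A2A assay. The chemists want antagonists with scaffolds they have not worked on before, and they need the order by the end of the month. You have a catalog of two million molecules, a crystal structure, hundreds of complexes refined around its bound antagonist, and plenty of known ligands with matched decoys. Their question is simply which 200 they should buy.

Your shopping list depends on which pocket ranks the catalog. Most of you would choose the one that best reproduces the crystal pose. Yet that pocket may mostly reward relatives of the original antagonist, and can rank worse than the crystal itself. A pocket whose ligand turned over might welcome other scaffolds. Looking at poses won't tell you.

So hold auditions. Keep about 25 complexes, weighting normalized docking and protein-quality scores equally. Write each one's residue contacts as an interaction fingerprint, and cluster by Jaccard distance, initially cutting at 0.6. Invite the best scorer from every cluster, including the loners and those missing a textbook contact.

Dock your known ligands and decoys into each candidate and the crystal, taking the best of three attempts. At 1%, 5% and 10% of the ranking, divide the proportion of each antagonist family recovered by the proportion of compounds selected. Favor structures that recover varied families. Because the support for this is narrow and retrospective, verify them on antagonists you held back. Only then dock the catalog and order from those rankings.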